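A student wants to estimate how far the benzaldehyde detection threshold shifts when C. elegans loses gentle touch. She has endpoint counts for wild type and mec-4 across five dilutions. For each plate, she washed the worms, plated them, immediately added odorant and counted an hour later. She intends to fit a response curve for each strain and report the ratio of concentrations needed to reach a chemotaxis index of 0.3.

A threshold ratio assumes that a given dilution means the same stimulus for both strains. Consider how each count arises.

Odorant applied at time zero immediately begins to evaporate and spread. Wild type navigates from minute 0 to minute 60. Washed mec-4 worms clump for roughly 15 minutes, so they navigate from minute 15 onward, in an older gradient. This should lower their response to weak odor and inflate their apparent threshold, possibly hiding greater sensitivity.

Dropping worms at the origin leaves mutants that also started late. Extending the assay adds only old gradient. The starts coincide only if dispersal precedes the odor, so she should collect new counts:

1. Place rinsed worms in the middle of unseeded 9 cm plates without odorant or azide, and remove the liquid.
2. Give both strains 15 minutes and confirm separation. Extend the wait for both if necessary.
3. Apply 1 µL of the dilution and, opposite it, 1 µL of solvent.
4. After 5 more minutes, put 1 µL of 1 M sodium azide on each spot. Azide present during dispersal could capture worms with no odor to follow.
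5. Hold every plate at 18–22°C for one fixed period exceeding 2 hours.
6. Count paralyzed worms in equal areas at the odor spot, O, and control spot, C.

With N worms plated, (O − C)/N equals (O + C)/N multiplied by (O − C)/(O + C). The first factor measures arrival and penalizes slowness. Use the second as the index, and report the first separately, because few arrivals make an unreliable point. Solvent-only plates should score near zero.

She can then fit the curves and divide the mutant concentration at 0.3 by the wild-type concentration. The timing bias is reasoned and has not been measured, so no correction factor exists for her old counts. Running one weak dilution on both schedules would let her check it.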